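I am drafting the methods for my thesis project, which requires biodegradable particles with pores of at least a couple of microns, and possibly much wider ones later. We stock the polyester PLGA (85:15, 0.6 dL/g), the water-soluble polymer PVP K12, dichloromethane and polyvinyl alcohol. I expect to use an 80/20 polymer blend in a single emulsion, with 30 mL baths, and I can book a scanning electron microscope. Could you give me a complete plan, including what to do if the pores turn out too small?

Pore size in 80/20 PLGA/PVP particles made from dichloromethane peaks over a narrow range of oil-to-water ratios, the oil being your polymer solution. Pores are submicron at 1% v/v, micron-scale at 2–2.5%, and small or absent from 3%. A volume chosen for easy pipetting can miss on either side.

1. Dissolve the PLGA and PVP at 80/20 by weight in dichloromethane, to 200 g/L in total.
2. Inject 0.6–0.75 mL into 30 mL of 0.5% w/v aqueous polyvinyl alcohol. This is the amount to control most carefully.
3. Homogenize for one minute at 10,000–13,000 rpm.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
5. Measure the pores by electron microscopy, including some fractured particles, because a surface skin can hide them.

Overly fine pores can mean either too much oil or too little. If you see them, make batches with 0.3, 0.6, 0.75 and 0.9 mL, corresponding to 1%, 2%, 2.5% and 3%. Use one stock, one speed and matching vessels. If pore size peaks in the middle, repeat that batch and fix its ratio. If an end gives the largest pores, extend the series in that direction. If all look alike, keep a ratio in that range and adjust the PVP fraction or etch.

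For your wider pores, stay at 2% and add proportionally more PVP. Going from 70/30 to 40/60 PLGA/PVP takes pores from several microns to tens of microns.

You can also open pores in 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, followed by fiftyfold dilution in water. Watch the clock, as five minutes destroys the cores of 70/30 particles. Etching only partly repairs a poor ratio: 1% particles keep mainly submicron pores, and 2.8–3% particles stay comparatively dense.

Write 0.6 mL per 30 mL into your methods and make that batch first.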